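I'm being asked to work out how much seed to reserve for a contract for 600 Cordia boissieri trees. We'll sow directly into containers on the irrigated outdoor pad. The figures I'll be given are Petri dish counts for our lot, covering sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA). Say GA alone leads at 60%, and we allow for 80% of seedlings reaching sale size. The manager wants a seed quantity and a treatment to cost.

The arithmetic is seeds = trees / (emergence × fraction reaching sale). It is tempting to write 600 / (0.6 × 0.8) = 1,250, but that 0.6 belongs to dishes. I need emergence on the pad, where even the order of the treatments can reverse.

For this species outdoors, I should expect about a tenth to emerge with GA alone and about half with acid, GA and IBA together. So 1,250 seeds given only GA could leave us with about 100 saleable trees. Filling the order would take about 7,500 seeds that way, against 1,500 with the combination.

Those rough rates aren't established for our lot, so I want our own figure before the main sowing. I'll start untreated, GA, acid-plus-GA and full-combination groups simultaneously in dishes and pad containers. At about 70 seeds each, that takes 560.

For the combination, I'll coat the seed in 95% sulfuric acid and leave it for 120 minutes without stirring, then neutralize in an agricultural lime bath, wash and dry. I'll soak it in 100 mg/L GA3 for 24 hours at room temperature, stirring twice, then drain, dry and coat with 3% IBA powder by mass. I can't rearrange this, as acid would ruin the hormones and the soak would strip the powder.

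Each container gets one seed, free drainage, full sun and water every second day. I'll count for at least two months, allowing about a month for treated seed and two weeks more for untreated.

If acid plus GA ties with the combination on the pad, IBA comes off the budget. If GA ties, so does acid. Matching rankings would let me choose treatments for this lot in dishes, and otherwise the pad decides. If nothing sprouts, I'll test viability.

I'll cost all three treatments, reserve about 2,100 seeds including the check, and update the quantity from the container counts.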